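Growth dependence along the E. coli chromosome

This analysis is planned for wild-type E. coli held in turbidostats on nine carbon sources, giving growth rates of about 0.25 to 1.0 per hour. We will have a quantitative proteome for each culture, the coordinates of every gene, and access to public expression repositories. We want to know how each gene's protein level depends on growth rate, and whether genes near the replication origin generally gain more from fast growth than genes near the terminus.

Above all, fit our data and several independent datasets separately, and compare them before concluding anything. The decline in slope from origin to terminus is significant in some datasets and not in others. Around a third to a half of genes also lack a consistent sign, a share that includes near-zero slopes and rises as datasets are added. Our nine cultures alone therefore cannot answer either question.

1. Assemble wild-type, steady-state proteomics or ribosome profiling datasets, each spanning twofold or more in growth rate. Seek many conditions, because pooling more strengthens the association with position. No number is known to be enough.

2. Put everything on one reference genome and into copy fractions, so that genes and units match.

3. Within each dataset, retain genes seen in at least half the conditions, since sparse detections support poor fits. Add a pseudocount near the lowest detected fraction (10⁻⁸ works) to permit logarithms.

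4. Regress ln(fraction) on growth rate per dataset, recording slope k and standard error SE. Repeat with zeros as missing, to learn whether they drive the slopes.

5. Tabulate sign agreement, slope spread, and each dataset's rank and linear trends against distance from the origin. This shows whether the answer depends on the source.

6. For genes in most datasets, such as three of five, compute Σ(k/SE²)/Σ(1/SE²). Inspect the weights, because a small dataset can dominate through accidentally tiny errors. Expect only a weak decline toward the terminus.

7. At each of several sizes, take 100 random subsets of the pooled conditions, excluding datasets left with under three. Recompute the consensus and refit the positional trend with z-scored slopes. Continued strengthening at full size means it has not settled. This cannot tell noise from real environmental differences, which remains an open question.

8. State conclusions that the datasets share. Otherwise show each result, call the consensus a weighted average of those datasets, and record anything found only in our turbidostats as unconfirmed, even for our own media.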